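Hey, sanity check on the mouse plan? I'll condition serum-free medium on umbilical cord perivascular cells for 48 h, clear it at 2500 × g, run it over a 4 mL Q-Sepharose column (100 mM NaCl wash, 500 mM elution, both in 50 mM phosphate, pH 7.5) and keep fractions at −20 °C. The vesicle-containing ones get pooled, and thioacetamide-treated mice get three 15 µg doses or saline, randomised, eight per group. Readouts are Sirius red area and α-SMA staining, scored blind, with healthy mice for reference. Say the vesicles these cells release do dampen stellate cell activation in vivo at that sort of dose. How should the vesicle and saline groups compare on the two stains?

My first question is whether the vesicles come off the column still active. Their negatively charged surfaces bind Q-Sepharose reversibly, and 500 mM NaCl at pH 7.5 is a fairly mild elution. It may shrink them temporarily, strip loosely attached proteins or favour a more anionic subset, but erasing the effect would require losing most of the active material. That seems unlikely, particularly as the dose is measured after purification. Storage at −20 °C could also cost some potency, so I would keep it short and avoid repeated thawing.

I also notice that the eluate is saltier than the saline control. Even undiluted, an assumed 100 µL injection contains only 50 µmol of NaCl, a few percent of a mouse's extracellular sodium. Three such doses should not alter liver collagen, although I would bring the preparation close to isotonic for injection.

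Given the activity you are assuming, I expect the vesicle group to have less α-SMA staining and a smaller Sirius red area than the saline group. Saline-treated mice should show prominent collagen septa lined with α-SMA-positive cells, while healthy livers should show both stains mainly around vessels. Treated mice should fall between the two, with thinner septa and fewer activated stellate cells. The α-SMA difference may be earlier and clearer, because activation subsides faster than deposited collagen is removed, so I would expect a partial reduction in fibrosis after three doses.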